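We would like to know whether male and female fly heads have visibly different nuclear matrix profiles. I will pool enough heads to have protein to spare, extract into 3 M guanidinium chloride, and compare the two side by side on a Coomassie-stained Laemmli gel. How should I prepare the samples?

Most people would reach for TCA precipitation, knowing that guanidinium and SDS form an insoluble mass. The mass does appear, but rich fly matrix extracts still produce usable lanes, so that effort is avoidable.

Give both samples the same 3 M salt, then boil them in Laemmli buffer. Electrophorese at 80 V until the mass develops and the dye passes into the stacker. Power down, wash the wells clear, swap the buffer around the gel and finish normally.

How much protein washes out remains an open question, so verify recovery before quantifying any sex difference. For a visual comparison, load without precipitating.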